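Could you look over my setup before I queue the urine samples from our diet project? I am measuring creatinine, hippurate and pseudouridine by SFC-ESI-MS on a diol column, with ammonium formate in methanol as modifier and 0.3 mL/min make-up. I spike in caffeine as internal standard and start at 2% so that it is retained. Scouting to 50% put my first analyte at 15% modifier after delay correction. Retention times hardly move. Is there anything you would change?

Yes, I would start at about 11%, a few points under what your first analyte needs. From a 2% start, caffeine elutes in mostly CO2, where the spray can pulse even with make-up. Its area may be erratic however steady its retention, and all three results inherit that. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²).

Also switch to isotope-labelled caffeine, because urine often contains the ordinary kind.

Before queuing, inject spiked pooled urine about six times from 11% and six from 2%. Compare RSDs for the standard's raw area, the analyte areas and the ratios. If only early peaks scatter, particularly with steady UV areas, suspect pulsing. Please do this check, since the evidence for a higher start is preliminary and the effect depends on column and interface.

Finally, make sure your early analytes stay resolved and caffeine clears the solvent front. If it does not, or your ratios are noisier than the raw analyte areas, use a standard eluting among your targets, such as labelled hippurate.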